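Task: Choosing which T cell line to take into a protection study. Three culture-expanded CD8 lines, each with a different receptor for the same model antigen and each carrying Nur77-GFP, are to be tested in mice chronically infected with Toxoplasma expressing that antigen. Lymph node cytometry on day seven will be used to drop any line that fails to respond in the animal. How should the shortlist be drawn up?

Likely trouble: A GFP cutoff may eliminate good lines. For expanded CD8 cells in at least one chronic Toxoplasma infection, the day-seven reporter signal is much the same whether their antigen is present or absent. Full dilution of a division dye nevertheless rises from around one cell in ten to around one in two. The flat GFP remains unexplained.

Fix: Label every line with CellTrace Violet before transfer. Put each into both antigen-expressing and time-matched parental infections, since lines may differ in background division. For each line and node type, divide the fully diluted fraction with antigen by the parental fraction, and report both fractions beside the ratio.

Shortcut to avoid: Do not save mice by treating inguinal nodes as antigen-free controls. In that infection they hold about the same proportion of fully diluted donors as the brain-draining nodes, so a responsive line would score near one.

Decision: If the transfer lacked dye or parental controls, repeat it before discarding anything. Advance the lines whose dilution clearly exceeds their own parental control, including those with no GFP increase.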